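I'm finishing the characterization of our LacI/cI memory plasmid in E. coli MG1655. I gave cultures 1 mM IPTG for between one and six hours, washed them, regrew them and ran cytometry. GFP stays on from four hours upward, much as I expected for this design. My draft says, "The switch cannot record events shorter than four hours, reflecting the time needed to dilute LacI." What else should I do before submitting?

That sentence needs a test at higher IPTG. Although 1 mM is enough for prolonged induction, short pulses may require far more, and five times the dose can reduce a requirement of hours to around 30 minutes. How widely that holds is uncertain, but your single concentration cannot establish a dilution limit.

Choose a target switched fraction, then pair 1, 2.5, 5 and 10 mM with each of 15, 30, 60 and 240 minutes. Verify normal growth. After two washes and several inducer-free doublings, score cells against an uninduced gate. Pulse a version without the feedback repressor too, which must finish off to exclude carryover and lingering GFP.

Take the shortest passing time at each dose. Extend the concentrations until improvement stops or growth suffers, refine near the boundary, and test retention in your intended culture conditions. State the time, dose, fraction and interval since washout together.

If you must submit now, write, "At 1 mM IPTG, switching required four hours; higher concentrations may record much shorter pulses," and delete the dilution claim.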